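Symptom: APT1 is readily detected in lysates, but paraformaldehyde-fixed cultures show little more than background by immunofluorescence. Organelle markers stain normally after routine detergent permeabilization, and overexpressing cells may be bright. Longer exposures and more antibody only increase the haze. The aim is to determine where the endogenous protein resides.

Likely cause: The epitope is masked. Overexpression can conceal poor sensitivity, and milder detergents are unlikely to restore access.

Remedy: Substitute denaturing retrieval for the permeabilization step. Quench with 50 mM ammonium chloride for 10 minutes and wash. Cover the cells with retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0) for 30 minutes, then heat to 95°C for 5 minutes without letting them dry. When cool, remove the SDS with three or more PBS washes. Block in 0.5% BSA overnight before staining.

Expected appearance: The signal should be predominantly mitochondrial. Do not judge success by Golgi or plasma membrane labeling, which seems to be induced by fluorescent protein fusions.

Verification: Reports from different laboratories conflict, and validation covers few antibodies and cell types. Process wild-type and knockout cells with both retrieval and 5 minutes of 0.1% Triton, then adopt the condition that stains only the wild type. Because retrieval may extract soluble protein, a dark cytosol does not rule out a cytosolic pool.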